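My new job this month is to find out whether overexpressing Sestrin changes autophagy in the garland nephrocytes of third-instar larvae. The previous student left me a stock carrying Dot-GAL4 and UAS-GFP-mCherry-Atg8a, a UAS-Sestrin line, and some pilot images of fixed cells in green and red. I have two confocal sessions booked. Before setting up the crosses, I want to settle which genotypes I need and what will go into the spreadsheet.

I should record whole-cell GFP relative to controls and score a loss of signal as a gain in autophagy. My instinct was to count red-only dots, but nephrocytes seem to break the reporter down too fast to show big, scorable vesicles. If Sestrin drives autophagy, the cells should fade, and a dot counter could tell me that autophagy had dropped. The mCherry signal is erratic in these cells, so I am also leaving out red/green ratios.

For the crosses, I need equal reporter production. Sestrin adds a UAS transgene, so its control gets UAS-lacZ, and everything stays at 25 °C with the same driver. I will add Tor RNAi and Atg5 RNAi with a neutral hairpin for comparison.

At the microscope, I will look at those controls first, find settings at which the darkest cells clear background and the brightest do not saturate, and lock them. Each session gets its own controls. I will aim for ten larvae per genotype and revisit that once I see the spread.

For the spreadsheet, I will draw around each cell at its nuclear midplane, take mean GFP and subtract background, with no spot detection. The three brightest representative cells will give each larva's average. The final column is:

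Relative GFP = larval average / mean of matched control larvae.

Each larva counts once in the statistics. Sestrin values below one would suggest more autophagy, and values above one would suggest less.

The evidence behind this index is thin, and other groups' findings are mixed, so I need to see Tor go down and Atg5 go up in my own hands. Sestrin also inhibits mTOR, which could alter translation and cell size. I will therefore check that plain GFP under Dot-GAL4 stays level, and request electron microscopy to look for autolysosomes before claiming an effect.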